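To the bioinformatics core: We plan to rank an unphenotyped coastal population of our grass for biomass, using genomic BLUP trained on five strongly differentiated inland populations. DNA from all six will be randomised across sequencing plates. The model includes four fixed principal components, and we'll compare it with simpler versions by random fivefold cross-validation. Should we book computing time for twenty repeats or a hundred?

Reply: Sequencing batches often masquerade as ancestry, but your randomised plates cover that. Notice, though, that you would test on familiar groups and then predict an unfamiliar one. Such tests miss errors of extrapolation, however often they are repeated.

Every fold would train on all five populations, so your models could tie even if one ranks coastal plants badly. Fixed components occasionally ruin much of the accuracy within a new population, probably because their slopes aren't shrunk. A population factor tends to cost less, but more often. Experience elsewhere is mixed, so check on your own material.

Book five fits per model, each leaving out one whole inland population, and correlate predictions with biomass within the omitted one. Use an intercept-only model as the default, with training and coastal plants in one relationship matrix. Look at each alternative's worst result alongside its average, and change models only if the improvement is consistent.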